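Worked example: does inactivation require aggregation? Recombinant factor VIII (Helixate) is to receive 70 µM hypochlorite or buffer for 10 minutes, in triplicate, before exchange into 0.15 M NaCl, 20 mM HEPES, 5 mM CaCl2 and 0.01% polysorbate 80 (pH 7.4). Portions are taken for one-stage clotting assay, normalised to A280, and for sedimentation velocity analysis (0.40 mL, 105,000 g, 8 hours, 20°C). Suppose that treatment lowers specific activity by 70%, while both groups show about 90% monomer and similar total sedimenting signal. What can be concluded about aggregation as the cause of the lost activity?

Let's start with the bookkeeping. If aggregation explains the loss by tying up active molecules, we need roughly 70% of the previously active protein to end up in aggregates. We have only about 10% outside the monomer peak, and the control has the same. Even if that entire fraction were newly formed, inactive aggregate, it would fall far short.

Could we be missing large aggregates that pellet before the first scans? Then the monomer percentage would describe only what remained in solution. But to hide enough protein, the treated sample would have to lose most of its sedimenting signal, and at matched loading the totals are similar. Anything lost during buffer exchange is absent from both measurements, and normalising to A280 accounts for it. Oxidation can shift absorbance somewhat, but hardly by the threefold needed to mimic this fall in specific activity.

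Now, the clotting assay uses one portion while the other spins for eight hours, so could the run change the protein? We are at 20°C and neutral pH, with calcium to hold the chains together and surfactant to limit surface damage. Any aggregation during the run would lower the monomer fraction, so it cannot explain our result. To mislead us, the run would have to turn most of the treated protein from aggregate back into monomer, and the modest pressure in the cell is unlikely to do that. Complexes weak enough to fall apart so readily would also be unlikely to survive the much greater dilution in the clotting assay.

So we can conclude that aggregation is not required for this inactivation and cannot account for most of it. The treated factor VIII is largely monomeric but functionally impaired, most likely through oxidation of side chains, although these measurements do not tell us which residues or which function were affected.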